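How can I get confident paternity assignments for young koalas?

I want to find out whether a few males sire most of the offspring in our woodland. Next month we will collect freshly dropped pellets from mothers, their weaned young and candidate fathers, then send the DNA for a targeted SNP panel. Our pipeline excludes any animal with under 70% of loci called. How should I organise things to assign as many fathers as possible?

Shake each fresh pellet, unbroken, in your kit's starting volume of lysis buffer as you collect it. Take the pellet out, freeze the wash promptly at −20°C, and extract only that liquid within a month.

This recovers the koala's surface cells, with call rates that can approach those of tissue. Shaving frozen pellets can lose around two thirds of loci, so your filter could remove true fathers and distort each male's apparent success.

Support for this is narrow, so first check that duplicate pellets pass your cutoff and give matching genotypes.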